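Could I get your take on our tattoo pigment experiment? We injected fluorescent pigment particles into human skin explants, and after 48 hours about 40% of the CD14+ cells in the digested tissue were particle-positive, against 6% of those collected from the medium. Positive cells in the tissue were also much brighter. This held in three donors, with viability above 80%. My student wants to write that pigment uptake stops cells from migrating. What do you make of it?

I wouldn't write that yet. You have shown that pigment-rich CD14+ cells are preferentially found in the tissue, but my bet is that the cells that take up the most pigment were never going to leave. The explanations I'd consider, in order, are:

1. You are comparing different cells. Dermal CD14+ cells include highly phagocytic autofluorescent macrophages and CD1c-negative monocyte-derived macrophages, which tend to stay put, and CD1c+ dendritic-like cells, which emigrate readily. Compare uptake within subsets, using autofluorescence, side scatter, CD163, FOLR2 and CD1c, with pigment-free tissue to set the gates. The key comparison is non-autofluorescent CD14+CD1c+ cells in tissue versus medium. The CD1c split may not hold everywhere, so check in pigment-free explants that CD14+CD1c-negative cells stay behind.
2. Exposure differs. Early emigrants and cells near the cut edge may barely meet the pigment, while those remaining have 48 hours to accumulate it. Use small, uniform punches and collect emigrants at 12, 24 and 48 hours.
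3. Digestion adds signal by releasing particles that cells then bind or ingest. Add labelled, pigment-free cells to the digest and see whether they become positive.
4. Pigment really does impair migration, perhaps only at high loads.

The most useful next experiment is to compare pigment-injected and vehicle-injected explants from the same donor, ideally in triplicate at two or three doses. Use counting beads to measure absolute numbers of live cells in each CD14+ subset per explant, in both medium and tissue. If pigment blocks migration, fewer should emerge and more should remain. Unchanged numbers would favour the first two explanations, while a fall in both would suggest death or CD14 loss. Good viability doesn't exclude death, since dead cells disappear during processing.

If emigration does fall, test pigment-loaded and unloaded cells from the same sorted population in a transwell assay, with inert particles for comparison. Check the pigment for endotoxin too, and save an explant for sections to see where the particles sit.

For now, your student could write: "At 48 hours, particle-positive cells were more frequent and more brightly labelled among tissue-retained than emigrated CD14+ cells in all three donors."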